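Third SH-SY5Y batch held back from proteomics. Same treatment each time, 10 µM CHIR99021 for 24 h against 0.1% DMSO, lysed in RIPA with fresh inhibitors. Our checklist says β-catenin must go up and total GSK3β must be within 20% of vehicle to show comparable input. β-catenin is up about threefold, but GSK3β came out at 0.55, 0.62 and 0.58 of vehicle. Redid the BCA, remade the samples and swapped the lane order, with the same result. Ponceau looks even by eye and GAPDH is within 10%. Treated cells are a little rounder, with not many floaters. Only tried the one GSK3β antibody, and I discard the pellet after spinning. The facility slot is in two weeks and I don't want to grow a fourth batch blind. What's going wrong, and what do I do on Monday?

Most likely nothing is wrong with your batches, and the checklist is at fault. CHIR99021 can lower total GSK3β protein as well as inhibit it, including in SH-SY5Y cells at your dose and duration, so the 20% rule can reject properly treated batches. Three results near 0.58, with matched BCA, Ponceau and GAPDH, indicate a reproducible treatment effect, and the β-catenin rise shows that CHIR worked. Mild rounding with few floaters would not worry me.

On Monday, quantify total protein across each lane from the Ponceau image or a fluorescent stain. Take that to the checklist's owner and ask to pass batches on a β-catenin rise beyond the variation between vehicle replicates, with quantified total protein within 20%. Write in that total GSK3β may fall, but don't require it, since the size of the drop is not well established. If you also record phospho-Ser9, normalise it and total GSK3β separately to loading, because a falling total raises the phospho/total ratio by itself.

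Keep the three batches at −80 °C and plan to submit all three as biological replicates. Confirm that the facility accepts RIPA, which is usually fine with SP3 or S-Trap cleanup. Expect lower GSK3β, and possibly GSK3α, in the results, where their unique peptides will give you an antibody-independent check.

If the owner wants more evidence, two optional checks cover the antibody and the pellet. CHIR can reduce Tyr216 autophosphorylation and alter Ser9 phosphorylation, so check whether the epitope covers either site. Rerun all three existing pairs at 10 and 20 µg with your current antibody and one against a different region. If only the original antibody shows the drop, it is an antibody effect. If both do, as I expect, there is less GSK3β in the RIPA extract.

For the pellet, seed a small experiment with duplicate wells per condition. Lyse one directly in hot 2% SDS buffer and sonicate it. Extract the other in RIPA, then dissolve its pellet in SDS buffer to the same volume as the supernatant. A drop in the whole-cell lysate means real loss, whereas an unchanged total with more in the pellet means redistribution. Only redistribution would make me consider a fourth batch, lysed in SDS, and only if you need whole-cell abundance. You should know within a week, leaving time to grow it.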